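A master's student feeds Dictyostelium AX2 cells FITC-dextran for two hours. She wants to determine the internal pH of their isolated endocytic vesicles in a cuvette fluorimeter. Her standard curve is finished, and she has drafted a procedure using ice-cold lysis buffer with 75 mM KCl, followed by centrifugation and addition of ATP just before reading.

**What should she change, and why?**
She should replace KCl with 210 mM sucrose in 20 mM HEPES/Tris, pH 7.3, keeping sodium plus potassium near 18 mM. Monovalent ions exceeding about 25 mM can make these vesicles stick together and lose protons.

**Can the change wait until the final resuspension?**
No. Acidity needs protecting from lysis onward, as ATP may fail to bring it back.

**Is that salt limit universal?**
No, the evidence is mixed. She should vary salt at constant osmolarity and examine both pH and clumping.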